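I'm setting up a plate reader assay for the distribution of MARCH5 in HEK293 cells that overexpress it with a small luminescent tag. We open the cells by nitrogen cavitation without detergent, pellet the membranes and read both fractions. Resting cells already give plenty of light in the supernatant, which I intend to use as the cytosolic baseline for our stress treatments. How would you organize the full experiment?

That baseline may be created in the tube. Tagged MARCH5 can leave membranes in substantial amounts during fractionation, and a luminometer cannot tell when it left. Continued extraction by p97/VCP is the suspected cause.

Divide each cell suspension, then cavitate one half in buffer with 10 µM NMS-873, a p97 inhibitor, and the other with vehicle. Keep the drug out of the cultures so that real movement can occur. Working fast on ice, remove nuclei, reserve an input, and spin at 3,000 × g followed by 100,000 × g.

Read equal cell equivalents in matched buffer. Divide the final supernatant's light by the total from that supernatant and both pellets, which should match the input. Check the fractions with TOM20, PMP70 and LDH blots, remembering that clean markers cannot exclude MARCH5 release.

If the inhibitor reduces the soluble share, your baseline probably included protein released after lysis. Its independent benefit is unproven, so if nothing changes, vary the dose and the time before spinning. Image intact cells before calling any signal cytosolic.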